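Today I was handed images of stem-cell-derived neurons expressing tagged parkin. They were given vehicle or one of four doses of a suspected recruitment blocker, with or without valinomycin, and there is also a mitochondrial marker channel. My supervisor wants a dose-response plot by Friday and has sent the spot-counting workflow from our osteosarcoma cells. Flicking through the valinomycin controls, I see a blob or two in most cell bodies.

These blobs arise when parkin coats depolarized mitochondria that are packed too closely to resolve. With less parkin arriving, a blob can get smaller and duller while remaining one object. Counting could therefore give me convincing controls and a flat dose curve for a compound that works.

I'll fix my main readouts now, before opening the treated wells. One is summed punctum area per cell. The other is mean punctum fluorescence over mean fluorescence in the same cell's remaining cytoplasm. I must make sure the inherited size limit doesn't discard big blobs. Neurons without any get zero area and no ratio, and I'll list their share.

I'll plot both readouts alongside counts for each independent plate. Falling area and intensity with steady counts would support less recruitment, once I've checked for cell loss and rearranged mitochondria. That would hold only for this time point, so I'll ask for a time course to look for a delay.

Support for these readouts comes from very few cell lines. I'll also request low-dose valinomycin wells to see whether they land between the controls.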